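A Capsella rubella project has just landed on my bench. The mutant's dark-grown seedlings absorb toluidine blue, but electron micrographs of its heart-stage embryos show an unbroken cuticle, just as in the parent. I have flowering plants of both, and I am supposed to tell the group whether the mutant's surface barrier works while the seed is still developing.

Only seedlings have had their permeability tested, and their leakage could have begun after germination. The micrographs cannot decide this, since Arabidopsis cuticles look continuous well before dye exclusion starts around mid torpedo.

I need fully expanded, undried embryos. Capsella's timing may differ, so I will first stain a parental age series to find when they exclude dye. Then I will compare many undamaged, stage-matched embryos after dissection, one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and five water rinses. Greater mutant uptake would indicate an embryonic defect.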